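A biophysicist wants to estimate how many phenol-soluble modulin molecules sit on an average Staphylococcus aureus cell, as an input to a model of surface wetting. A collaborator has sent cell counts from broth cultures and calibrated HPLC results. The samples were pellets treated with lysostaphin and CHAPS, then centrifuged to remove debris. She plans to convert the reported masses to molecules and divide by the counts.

Let S be the surface amount and I the internal amount. A cleared lysate reports L = r(S + I), where r is the fraction surviving preparation. A wash of unbroken cells reports W = qS, with its own recovery q.

If r equaled q, L could never fall below W. In practice it does, even with CHAPS in both preparations, so r must be smaller. Released proteins or lipids possibly take peptide into the debris. With r and I unknown, L determines neither S nor S + I.

The model therefore needs W. Vortex intact cells from 5 ml of culture for 10 minutes in 300 µl of 6 M guanidine hydrochloride, clear at about 20,000g for 5 minutes, and prepare the supernatant for HPLC. For each peptide:

Extractable molecules per cell = (injected mass / molar mass) × Avogadro's number / (V × cells per ml).

Here V is culture volume × fraction carried forward × fraction injected.

Support for the lysis loss is limited, so check its size by extracting one divided pellet both ways.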